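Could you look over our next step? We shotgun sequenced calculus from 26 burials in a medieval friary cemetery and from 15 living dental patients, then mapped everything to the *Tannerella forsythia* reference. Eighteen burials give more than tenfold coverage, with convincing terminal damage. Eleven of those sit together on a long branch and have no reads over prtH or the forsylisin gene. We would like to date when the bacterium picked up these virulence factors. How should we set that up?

First establish which species each sample contains, using de novo assembly and average nucleotide identity (ANI). Ancient calculus often carries *Candidatus* Tannerella abscondita, a sister species that lacks both genes and whose reads map to *T. forsythia*. Coverage and damage cannot tell the two apart, so your long branch may be a different species.

1. Assemble and bin each sample separately. Keep genomes with at least 50% completeness and under 10% contamination, preferring 90% and 5%.
2. Add isolates and ancient and modern metagenome-assembled genomes from across *Tannerella*, including unnamed ones.
3. Cluster at 95% ANI with dRep. Confirm that clusters form clades with both species-derived and universal markers. Distrust poor singletons, and consider merging clusters at 93–95% if the tree does not separate them.
4. Plot completeness and contamination beside the tree to check that quality is not creating the groups.
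5. Now choose a representative of every cluster and map against them all at once. Flag mixtures, treat unassembled samples as provisional, and build a SNP alignment for each species. Recheck any sample that still has excess SNPs.
6. Annotate uniformly, build a pangenome, and compare gene frequencies through time within each species.
7. Confirm absences by read mapping, because forsylisin assembles inconsistently. Genes near 35% GC can drop out of ancient DNA under either method. Never assign species from missing genes alone.
8. Look for any apparently gained gene in relatives from other hosts, where its presence would favor loss.

If the eleven burials hold the sister species and the trend disappears after separation, these data offer no acquisition to date. Both species survive today, and both genes already occur in ancient *T. forsythia*. You would be reporting a difference in the species sampled, which would not show that the medieval bacterium was harmless.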